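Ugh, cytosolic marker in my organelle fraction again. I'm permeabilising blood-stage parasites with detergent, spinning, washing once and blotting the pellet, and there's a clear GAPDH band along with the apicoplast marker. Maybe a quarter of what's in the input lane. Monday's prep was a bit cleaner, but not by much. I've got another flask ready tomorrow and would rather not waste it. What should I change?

A quarter of the input is more than I'd expect from carryover after a wash, so my best bet is incomplete permeabilisation. Tomorrow I'd split the flask across a small detergent titration and add a second cytosolic marker.

1. Reprobe your existing blot for aldolase today if you can. Plasmodium GAPDH is partly membrane-associated, so if aldolase is absent, your prep may already be fine. Check that the input and pellet lanes represent equal cell numbers too, as a concentrated pellet exaggerates contamination.
2. Use digitonin to open the parasites, because saponin alone leaves their plasma membrane largely intact. First free them with 0.05% saponin for about five minutes on ice and wash in cold PBS, so red cells don't soak up the digitonin.
3. Save an input sample and divide the rest among 0, 0.01, 0.025, 0.05 and 0.1% digitonin for ten minutes on ice. Use at least ten pellet volumes of 250 mM sucrose, 20 mM HEPES at pH 7.4 and 1 mM EDTA, with protease inhibitors.
4. Disperse the pellet fully before adding detergent, since clumps shield cells. Record parasite number and stage, because a different ratio of detergent to cells could explain Monday's cleaner prep.
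5. Spin at about 10,000 g for ten minutes at 4 °C and keep the supernatants. Wash gently two or three times without detergent, moving to a fresh tube for the last spin.
6. Blot equal cell equivalents of pellet and supernatant, and choose the lowest dose that releases aldolase while retaining the apicoplast marker. A soluble luminal marker such as ACP is best, because a membrane marker will pellet even from ruptured organelles.

If only GAPDH lingers, add 150 mM KCl to the washes to loosen it. If no dose separates cytosol from apicoplast, move to nitrogen cavitation and differential centrifugation for the following prep, clearing unbroken cells with a slow spin first.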